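An antibody with mouse binding domains, delivered by gene therapy, can keep depleting a macaque's target cells for months. Experience with HIV antibodies predicts early rejection, but possibly only because those antibodies carry so many mutations.

In sheep, X-chromosome sequencing coverage on one reference genome falls below theory, perhaps through gaps in the assembly. Human thresholds therefore fail to recognise ordinary ewes as female. In both fields, the surprise comes from judging one group by another's standard.

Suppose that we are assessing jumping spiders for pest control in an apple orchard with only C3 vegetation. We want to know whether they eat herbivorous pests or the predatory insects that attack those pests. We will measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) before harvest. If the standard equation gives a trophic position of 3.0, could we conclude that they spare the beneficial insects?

The imported standard here is a Glx−Phe increase of 7.6‰ per step. Other consumers set it, as HIV antibodies and humans set the earlier expectations. This time, however, the error would cause no surprise, because an underestimate would look exactly like a pure pest eater.

Spiders appear to add only about 1.9‰, so the standard result is about 0.75 too low. Recalculate with a term for their own step:

TP = 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64

The answer, about 3.75, suggests considerable feeding above the herbivore level. Since the spider constant is imprecise, analyse both insect groups with the ordinary equation and see which lies about one level below the spiders.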